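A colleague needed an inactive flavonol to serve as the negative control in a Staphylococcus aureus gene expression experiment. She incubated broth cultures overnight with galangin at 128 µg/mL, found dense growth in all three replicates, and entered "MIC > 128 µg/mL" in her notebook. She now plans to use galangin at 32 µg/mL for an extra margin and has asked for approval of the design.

Her supposedly inactive control could suppress growth and distort every expression comparison. Some flavonols, including galangin, can inhibit at a low concentration yet allow growth at two to four times that amount. Her entry should read "no inhibition at 128 µg/mL; MIC not determined," with the incubation time. Before approval, she should test twofold dilutions spanning 8–512 µg/mL at constant solvent, read each against a cell-free compound blank, and follow the intended dose hourly for 24 hours. Findings vary among laboratories, so her own strain must settle whether galangin qualifies.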